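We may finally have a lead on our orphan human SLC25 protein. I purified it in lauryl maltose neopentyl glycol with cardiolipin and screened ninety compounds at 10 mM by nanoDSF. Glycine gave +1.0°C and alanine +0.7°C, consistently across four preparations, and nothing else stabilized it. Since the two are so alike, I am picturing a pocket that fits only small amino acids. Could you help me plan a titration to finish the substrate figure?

Put other carriers into that experiment before proposing a pocket. These two amino acids can produce nonspecific gains of about 0.5–1°C at your screening concentration. Such gains can repeat perfectly, increase with dose, and stand alone in a library missing the real substrate, so a titration could look convincing either way.

1. Prepare the dicarboxylate, oxoglutarate and phosphate carriers in your buffer, detergent and lipid where possible.
2. Test all four proteins with each hit at 10 and 50 mM.
3. Subtract each protein's own no-compound Tm, taking errors from separate purifications.
4. Compare shifts at matching concentrations. Pursue a hit if only your orphan responds, or if it responds far more strongly. Some carriers do transport these amino acids.
5. Confirm transport in proteoliposomes, or seek genetic or metabolomic support if reconstitution fails.

Evidence on this background effect is limited, and its size may differ in your detergent, so let the comparison carriers define it. If they respond like your orphan, report that no convincing candidate emerged and screen more compounds.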